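A microbiologist might reasonably assume that switching on TfoX, the master regulator of DNA uptake, shows how well a harmless Vibrio strain can absorb DNA. Yet some feeble performers improve enormously when a second regulator, QstR, is supplied as well, probably because they make too little themselves.

A cell biologist might similarly dismiss the export protein SEC23A, since depleting it hardly delays lightly loaded cells. A sister protein probably takes up the slack, and the delay becomes plain only with abundant cargo. Both verdicts come from tests lacking the condition that makes the difference count.

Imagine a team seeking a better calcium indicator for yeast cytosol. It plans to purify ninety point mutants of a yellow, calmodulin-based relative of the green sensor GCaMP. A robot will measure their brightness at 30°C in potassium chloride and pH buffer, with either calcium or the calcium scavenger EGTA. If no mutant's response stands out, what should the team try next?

Here too, something is missing from the audition. In yeast, the sensor must work amid magnesium, which also binds calmodulin. Magnesium is a burden, more like the cargo than the helpful regulator, and a mutant that shrugs it off would earn no credit from this robot.

In GCaMP itself, millimolar magnesium can boost the calcium-free glow severalfold without adding to the full signal, and one mutation can change that drastically. The yellow relative may behave similarly, which is worth checking before abandoning the library. The team should repeat both readings with and without 1 mM free magnesium, allowing for what EGTA binds. It should rank mutants by their bright-to-dim ratio with magnesium present, then test the best beside their parent in yeast.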